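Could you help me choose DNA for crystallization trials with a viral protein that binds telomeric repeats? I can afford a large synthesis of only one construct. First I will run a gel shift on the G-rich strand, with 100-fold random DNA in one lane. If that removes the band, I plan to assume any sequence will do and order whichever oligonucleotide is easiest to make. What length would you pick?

Settle the sequence first, because that lane could steer you away from your best ligand. Random competitor also erases the shift of human herpesvirus 6B U94 in vitro. Measured directly in other conditions, though, U94 favors the C-rich strand about 100-fold over the G-rich strand and does not detectably bind a scrambled one. To check your protein, buy small amounts of both strands, the duplex, and scrambles matched in length and composition. Titrate protein against each and fit apparent dissociation constants. Then optimize length around the tightest binder before placing the large order.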